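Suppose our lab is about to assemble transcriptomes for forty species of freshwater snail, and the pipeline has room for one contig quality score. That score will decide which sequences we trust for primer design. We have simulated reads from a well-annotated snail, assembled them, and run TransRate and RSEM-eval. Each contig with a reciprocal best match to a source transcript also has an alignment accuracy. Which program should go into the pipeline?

The usual move is to correlate each score with accuracy and adopt the winner, but that blends two different abilities. Both programs distribute ambiguous reads probabilistically. A correct contig lying inside a longer one can lose all its reads and score at the bottom. The program is penalizing redundancy, which our accuracy measure ignores. Enough such contigs can reverse which program wins.

So plot score against accuracy, and look along the bottom. Flag TransRate's minimum and, provisionally, RSEM-eval impact scores at or below zero. Confirm that the accurate flagged contigs are nearly readless and contained in others, because misassemblies land there too.

Now compute both Spearman correlations twice, averaging tied ranks: on all matched contigs, then without those flagged by either program. Show both comparisons, with flagging rules, counts, and paired bootstrap intervals for the differences. The second cannot stand alone, since the scores themselves selected its rows.

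If the comparisons agree, you have your candidate for the snails. If they disagree, tell the lab that the choice depends on how it wants bottom-scored contigs treated.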